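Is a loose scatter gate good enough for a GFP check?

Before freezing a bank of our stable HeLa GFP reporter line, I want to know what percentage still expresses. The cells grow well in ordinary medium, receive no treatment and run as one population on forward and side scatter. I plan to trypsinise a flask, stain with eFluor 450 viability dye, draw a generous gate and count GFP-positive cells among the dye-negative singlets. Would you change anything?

Best answer: Keep your gate and dye, and set the GFP threshold on parental HeLa cells. That combination does mislead in the hours after MC3 lipid nanoparticle treatment, when harvested HeLa cells include a damaged group with low forward scatter and almost no reporter signal. eFluor 450 misses about half of that group, so you would need propidium iodide with Annexin V to identify it. Your cells receive no particles and form one scatter population, so there is no such group to miscount. Run the check as planned and report the percentage.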